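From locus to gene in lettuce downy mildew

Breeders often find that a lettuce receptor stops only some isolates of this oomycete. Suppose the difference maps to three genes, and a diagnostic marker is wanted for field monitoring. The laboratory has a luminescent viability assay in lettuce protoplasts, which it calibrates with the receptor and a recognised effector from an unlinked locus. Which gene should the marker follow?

The answer may be a gene that prevents death. When isolates share the recognised effector, mapping can lead to a variable suppressor, which receptor-candidate pairs cannot reveal.

From the outset, therefore, test every allele twice, once with receptor and once with receptor plus a fixed dose of effector. Express rescue as (S − D)/(B − D), where B is luminescence with receptor only, D with effector added, and S with all three. Rescue confined to the colonising isolate's allele, without baseline changes, indicates suppression. Receptor-dependent killing confined to the blocked isolate's allele indicates recognition.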